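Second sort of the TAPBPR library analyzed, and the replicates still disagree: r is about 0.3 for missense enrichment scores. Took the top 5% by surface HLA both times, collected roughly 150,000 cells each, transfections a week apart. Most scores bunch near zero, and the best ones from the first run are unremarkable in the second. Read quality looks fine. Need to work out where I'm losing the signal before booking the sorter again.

My best bet is undersampling on top of weak selection: 150,000 cells is only 75 per variant for a 2,000-member library, before recovery losses. I'll first compare stops with synonymous or wild-type controls. If they separate, and agreement improves with input-count filtering and averaging by position, I need more cells. Repeating the PCR from leftover template will expose any prep bottleneck.

If stops aren't depleted, I'll suspect multiple plasmids per cell or too little rescue. I can test both on an analyzer, comparing wild type and a null diluted 1:100 to 1:1,500 in carrier DNA.

Once those separate with roughly 10% or fewer cells expressing, I'll rebook, gate on expressers and collect the top and bottom 20%, aiming for 300 cells per variant each. Single-copy integration is my fallback.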